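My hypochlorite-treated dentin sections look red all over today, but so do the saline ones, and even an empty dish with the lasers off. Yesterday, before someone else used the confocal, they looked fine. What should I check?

Red with the lasers off points to changed detector or display settings, or stray light. Check with the empty dish:

1. Reload the acquisition settings from one of yesterday's good files, especially red gain and offset.
2. Reset the display range, turn off autoscaling and check the lookup table. If raw pixel values are near zero, it's only the display.
3. If values remain high, turn off the room lights and the transmitted and epifluorescence lamps, then cover the stage. A drop means stray light.
4. If it persists, restart according to the facility's procedure, then send the manager a lasers-off image, as the detector may be faulty.

Keep your sections moist and dark meanwhile, and reimage today's set once the blank is black.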